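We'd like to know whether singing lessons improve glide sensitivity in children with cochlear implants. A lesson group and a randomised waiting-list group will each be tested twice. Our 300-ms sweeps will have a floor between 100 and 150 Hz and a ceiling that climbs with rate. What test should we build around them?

Best answer: Improvement from retesting is the obvious concern, and your waiting-list group handles it.

Less obviously, your stimuli carry a passenger variable. If the outcome responds to it, its effects get booked under the wrong heading. Geneticists meet this when disease genes seem specially placed in a network, partly because their ordinary cellular jobs put them there.

Your passenger is height, which grows with rate. In an up/down test, children call high sweeps "up", steep falls included, and varying the floor won't cure it. Lessons might simply weaken that habit, which you would report as sharper hearing.

Build an odd-one-out game instead. After a reference, play the same sweep and its reverse in random order, so all three cover the same frequencies. Train at 11 octaves/s until 16 of 20 answers are right, then bracket each child's threshold, which averages about 2.5. At both visits, fit with lenient lapse limits and read off d′ = 0.77.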